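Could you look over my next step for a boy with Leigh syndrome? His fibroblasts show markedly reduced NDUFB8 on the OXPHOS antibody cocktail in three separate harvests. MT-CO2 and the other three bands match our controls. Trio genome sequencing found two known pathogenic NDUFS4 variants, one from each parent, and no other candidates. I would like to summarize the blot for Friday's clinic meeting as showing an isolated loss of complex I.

Your reading is sound. I would hesitate over this pattern if the suspected fault lay in the mitoribosome. In such cells MT-CO2 can remain normal despite complex IV deficiency, and you need COX4 and enzyme activity before calling that complex spared. However, NDUFS4 encodes a subunit of complex I itself. There is no reason to suspect impaired mitochondrial translation, and low NDUFB8 with four preserved bands is what his genotype predicts.

Prepare the result in the ordinary way. Quantify unsaturated exposures, normalize each band to total protein or your validated loading control, and divide by the control mean from the same membrane. Show all three harvests beside the control range.

For the meeting, you can say, "Immunoblotting shows a selective reduction of the complex I marker, consistent with NDUFS4-related isolated complex I deficiency." If the clinicians want to know how much function remains, request the routine enzyme assay. You do not need extra complex IV antibodies or proteomics to support this summary.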